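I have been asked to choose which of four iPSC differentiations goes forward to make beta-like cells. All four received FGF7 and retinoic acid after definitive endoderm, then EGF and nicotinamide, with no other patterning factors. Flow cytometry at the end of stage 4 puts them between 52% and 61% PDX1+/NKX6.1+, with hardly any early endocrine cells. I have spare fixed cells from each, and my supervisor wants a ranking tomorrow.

These percentages come from two antibodies that also label cells running an intestinal program. Our medium lacks a BMP inhibitor, so such cells could be plentiful and endocrine yield very poor, however few early endocrine cells I see.

I'll co-stain PDX1, NKX6.1 and CDX2, with definitive endoderm as the negative control, and divide triple-positive cells by all PDX1+/NKX6.1+ cells. Batches rich in CDX2-negative progenitors rank first, pending C-peptide/NKX6.1 results. That confirmation matters, because sustained Noggin and brief early LDN193189 can both lower CDX2, yet I can expect better yield only from Noggin.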